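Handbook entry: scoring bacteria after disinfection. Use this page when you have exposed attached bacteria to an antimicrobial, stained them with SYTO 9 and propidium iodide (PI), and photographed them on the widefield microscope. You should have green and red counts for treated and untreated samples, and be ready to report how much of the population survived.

Widefield optics make hollow cells look filled. SYTO 9 also binds the cell perimeter, where PI cannot displace it, so damaged cells apparently emptied of nucleic acids stay green.

1. Report green as maximum survival and red as minimum damage, because empty cells pass as live. Substantial extracellular PI staining voids both limits.
2. Resolve the green cells by structured illumination microscopy and score hollow rings as damaged, since only filled, PI-free interiors indicate intact cells.
3. Check each species and treatment this way, because evidence is limited and laboratories disagree.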